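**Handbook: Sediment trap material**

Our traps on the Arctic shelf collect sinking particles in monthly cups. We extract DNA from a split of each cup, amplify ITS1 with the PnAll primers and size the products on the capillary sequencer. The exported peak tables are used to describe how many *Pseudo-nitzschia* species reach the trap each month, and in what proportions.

1. Calibrate sizes and verify common peaks by sequencing, because an in-range length does not establish the genus.
2. Record 190 bp separately as *Fragilariopsis oceanica*. PnAll amplifies this common Arctic diatom, so counting every peak adds a false species and lowers every true share.
3. Leave unidentified peaks unassigned, since they may represent other polar genera.
4. Count only confirmed *Pseudo-nitzschia* species and divide each signal by their sum, so other sinking algae cannot dilute the proportions.
5. Repeat with unassigned peaks included, and sequence any that change the conclusion, because some may be real targets.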